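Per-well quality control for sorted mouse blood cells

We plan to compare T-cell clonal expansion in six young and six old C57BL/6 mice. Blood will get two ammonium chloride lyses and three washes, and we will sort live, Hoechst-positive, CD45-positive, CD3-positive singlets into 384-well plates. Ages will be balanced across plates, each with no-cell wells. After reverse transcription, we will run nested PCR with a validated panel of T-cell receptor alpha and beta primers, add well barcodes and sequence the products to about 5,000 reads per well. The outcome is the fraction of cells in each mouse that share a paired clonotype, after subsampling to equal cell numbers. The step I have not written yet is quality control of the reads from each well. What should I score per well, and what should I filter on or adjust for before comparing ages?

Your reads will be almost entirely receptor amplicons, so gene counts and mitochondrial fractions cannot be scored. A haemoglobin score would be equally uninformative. Could a red cell sorted alongside a T cell still matter? It would if you were sequencing whole transcriptomes, where globin takes up reads and can distort expression. Your primers amplify only receptor chains, and red cells contribute none, so they cannot change which clonotype a well contains.

Stray receptor templates can, because a pair copied into a second well looks like expansion. For each well and chain, I would therefore collapse sequencing errors, then score each sequence for supporting reads, share of reads and productivity. Keep wells with one dominant productive beta and one or two productive alphas, all clearly above the no-cell background, using the same rule for both ages. Real T cells can express two alphas, whereas two strong productive betas suggest a doublet or contamination.

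Define clonotypes within each mouse by the nucleotide sequences of both chains, and report paired recovery per mouse, since subsampling cannot undo selective dropout. Then subsample the passing cells equally and compare the six young mice with the six old ones, without further adjustment.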